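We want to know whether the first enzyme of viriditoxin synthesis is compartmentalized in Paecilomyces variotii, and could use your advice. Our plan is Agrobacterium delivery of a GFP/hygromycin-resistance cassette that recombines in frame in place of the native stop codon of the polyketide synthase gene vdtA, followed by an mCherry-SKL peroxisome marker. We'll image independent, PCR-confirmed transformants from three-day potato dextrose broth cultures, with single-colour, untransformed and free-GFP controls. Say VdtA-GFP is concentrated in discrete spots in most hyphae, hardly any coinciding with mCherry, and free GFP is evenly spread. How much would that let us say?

My first question is whether the tag could create the spots. A misfolded fusion might aggregate, and free GFP would not control for that. However, expression from the native locus avoids overexpression, and terminal GFP is often tolerated by large multidomain enzymes. Even reduced catalysis would not necessarily alter location. I think wholesale aggregation is the less likely explanation, and comparing viriditoxin production with the parent would test function directly, since the fusion is the only copy.

I also wonder whether GFP masks a carboxyl-terminal peroxisomal signal. That requires VdtA to end in an SKL-like tripeptide, which is quickly checked from its sequence. Masking would also most simply give diffuse cytosolic fluorescence, so it explains discrete spots poorly.

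I would conclude that VdtA-GFP concentrates at discrete sites largely distinct from peroxisomes in these three-day cultures, which is reasonable evidence that this first step is spatially compartmentalized. Normal viriditoxin production and an unremarkable terminal sequence would strengthen the extension to native VdtA. The images would not identify the structures, show that a membrane encloses them, or establish that synthesis occurs there. Endosomal and vacuolar markers would be my next step.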